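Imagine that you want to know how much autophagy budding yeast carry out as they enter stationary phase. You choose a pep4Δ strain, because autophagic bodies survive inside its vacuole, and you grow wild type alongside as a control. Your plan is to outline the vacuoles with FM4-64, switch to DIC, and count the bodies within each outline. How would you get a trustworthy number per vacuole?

You begin by making sure that the outline is the vacuole. The very strain that preserves your autophagic bodies is slow to label in early stationary phase. It runs behind wild type, and three hours after you wash out the dye, many cells still show it at the plasma membrane and in dots. You could draw the wrong boundary. Or you could quietly skip those cells and count a subset that may not represent the culture.

Can you borrow the half-hour chase from a log-phase protocol? That is risky even for your control, since delivery is reported to take substantially longer at this age. Give 2 micromolar dye for five minutes, wash, and chase for three hours. That is a practical place to begin, and nobody claims it is optimal.

Think about the liquid, too. Fresh medium feeds cells whose starvation response you hope to measure. You might therefore remove the cells from some of the same culture and use that spent medium for staining, washing and chasing. If so, verify the three hours in it.

Now comes the part that matters most. Put mutant and wild type side by side, at the same culture age, and sort the cells. How many have a clean vacuolar rim? How many have surface signal or dots? If almost every cell is clean, carry on.

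If many are not, try five hours, and treat that as an experiment. We don't know why these cells lag. Slow cells might catch up, but stalled or dying ones won't. Keep the longer chase only if labelling gets better, and start that pulse earlier so that both strains reach the microscope equally old.

Still incomplete? Then check whether the cells are alive, and state what fraction failed to label fully. You already have DIC, so in that event find the vacuoles by transmitted light in both strains and count the bodies there.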